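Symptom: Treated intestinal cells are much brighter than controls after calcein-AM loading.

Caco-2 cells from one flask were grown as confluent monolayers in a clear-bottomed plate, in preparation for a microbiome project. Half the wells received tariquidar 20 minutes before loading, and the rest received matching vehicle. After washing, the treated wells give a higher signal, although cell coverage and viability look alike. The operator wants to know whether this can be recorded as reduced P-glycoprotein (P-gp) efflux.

Both sets of wells came from one flask and were identical until 20 minutes before loading. They should therefore have comparable esterase activity, and in these monolayers the apical pump faces the medium. The usual reading is right: tariquidar reduced efflux, leaving more calcein-AM inside to be converted into fluorescent calcein.

Brightness becomes ambiguous when groups differ in how quickly they make that conversion. Microbial colonization, for example, can induce intestinal carboxylesterases along with P-gp, so organoids from colonized animals may be brighter despite having more pump. Closed organoids also hold exported substrate in their own lumen. Neither condition applies to a brief exposure of matched, open monolayers to an established inhibitor.

Action: Subtract the cell-free background from each well, then divide the mean treated signal by the mean vehicle signal. Confirm that the detector is not saturated, and repeat on independent passages to estimate variability. Report the fold increase in calcein retention as evidence of P-gp inhibition. There is no need to change the substrate or culture format.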